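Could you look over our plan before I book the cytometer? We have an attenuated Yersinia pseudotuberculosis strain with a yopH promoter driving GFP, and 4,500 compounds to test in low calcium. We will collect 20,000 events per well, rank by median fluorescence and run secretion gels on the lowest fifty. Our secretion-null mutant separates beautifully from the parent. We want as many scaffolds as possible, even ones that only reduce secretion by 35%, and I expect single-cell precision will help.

That ranking could label the very scaffolds you want as inactive. GFP responds to a secretion block through transcriptional feedback, which seems to engage only at around 70% inhibition or above. At 35% there may be no shift, and neither more events nor a wider gate will create one. The essential change is to assay secretion for all 4,500.

1. Titrate reference inhibitors, including a partial one, and plot each readout against secretion on gels. Your mutant proves only that you can see a complete block. The threshold is poorly established, so if GFP does follow partial inhibition, you can keep the cytometer.

2. Otherwise, pregrow your strain carrying YopM–β-lactamase in low calcium at 26 °C. Dispense 25 µl per well into 384-well plates, add compounds at about 50 µM and hold at 37 °C for two hours. Spin, combine 10 µl of supernatant with 10 µl of 500 µg/ml nitrocefin, and measure absorbance (A) at 490 nm after 30 minutes.

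3. Score inhibition as 1 − (A_compound − A_null)/(A_vehicle − A_null), adjusting for cell density. Base the cutoff on replicate scatter, aiming for about 30%. Retain repeatable hits regardless of GFP.

4. Discard compounds that are toxic or inhibit β-lactamase itself. Confirm the rest on gels of native effectors and translocators, which may respond differently.

5. Now use the cytometer to classify hits. Retest those that dim GFP at 37 °C in high calcium, where secretion feedback is off, with an lcrF deletion to show that the signal can fall further. Dimming only in low calcium suggests feedback. Dimming in both suggests an expression effect, so check unrelated genes and virulence plasmid copy number.

6. Test translocation into host cells and watch for toxicity. Compounds acting solely on translocation would need a cell-based primary screen.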